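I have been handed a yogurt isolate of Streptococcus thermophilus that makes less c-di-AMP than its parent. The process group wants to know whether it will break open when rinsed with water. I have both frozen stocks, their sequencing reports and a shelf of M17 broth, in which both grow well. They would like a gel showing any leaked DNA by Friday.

I need to choose the last culture's medium deliberately. Low-c-di-AMP Lactococcus lactis can withstand water after growth in glucose-M17 or salted broth, yet lyse after unsalted glucose-yeast extract broth. Using M17 throughout might give me false reassurance. I will keep it for starters, dilute both strains 1:100 into unsalted glucose-yeast extract, and wash and shock them at an OD600 around 0.5. A salted mutant culture will be my rescue control only. This species may behave differently, so I will first check growth and compare both media in a pilot.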